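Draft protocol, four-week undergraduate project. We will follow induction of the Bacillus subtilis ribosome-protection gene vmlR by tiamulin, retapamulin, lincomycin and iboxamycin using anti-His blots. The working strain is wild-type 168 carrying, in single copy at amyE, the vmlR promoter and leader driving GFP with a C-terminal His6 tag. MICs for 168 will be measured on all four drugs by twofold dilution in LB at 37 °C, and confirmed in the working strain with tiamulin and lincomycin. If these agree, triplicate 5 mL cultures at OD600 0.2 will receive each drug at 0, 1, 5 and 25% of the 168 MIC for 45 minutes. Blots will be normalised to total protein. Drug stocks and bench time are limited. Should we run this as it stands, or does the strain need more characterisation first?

The doses come from 168 but will be applied to its derivative, so the main issue is whether the construct could change susceptibility in a way that tiamulin and lincomycin would miss.

Each drug must first enter the cell, and disrupting amyE, which encodes a starch-degrading enzyme, should affect neither uptake nor growth in LB. The drug then binds the ribosome, where the unstated selection marker could matter. An erm marker would methylate the binding site and reduce lincosamide susceptibility, but that would show clearly in the planned lincomycin MIC. The usual spectinomycin, kanamycin and chloramphenicol markers encode enzymes that do not modify these drugs.

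Bound drug can next be displaced by VmlR. The native gene remains intact, and the reporter adds no further copy of its coding sequence. One extra promoter and leader is unlikely to divert enough ribosomes or regulatory factors to alter resistance. Retapamulin shares its class and binding site with tiamulin, as iboxamycin does with lincomycin, so a construct effect confined to the two unconfirmed drugs has no evident mechanism. Their differing potencies are already covered by measuring all four MICs in 168.

Drug action at the leader must then become GFP protein. Translation inhibitors can suppress the reporter they induce, but the series from 1 to 25% of the MIC includes doses at which general inhibition should be slight. Forty-five minutes allows protein to accumulate, and blotting does not require fluorophore maturation. The C-terminal tag registers only completed chains, GFP is typically stable over this interval, and total protein normalisation accounts for differences in harvested biomass. The untreated cultures supply the basal signal.

None of these possibilities justifies spending limited drug and student time on further characterisation, and the most credible strain problem is already tested by the planned comparison. With high confidence, the protocol should be run as it stands.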